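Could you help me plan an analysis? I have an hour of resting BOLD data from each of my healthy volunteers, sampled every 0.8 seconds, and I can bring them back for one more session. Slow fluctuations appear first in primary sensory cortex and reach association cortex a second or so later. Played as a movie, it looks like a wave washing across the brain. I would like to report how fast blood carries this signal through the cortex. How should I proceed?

Use the extra session to drive one region synchronously and see whether your wave still appears. It probably will, because cortical lags most likely reflect how quickly local vessels respond more than when blood arrives. Arterial arrival differs by only about half a second, whereas response timing varies by seconds. Dividing distance by lag could give you a speed for something that never traveled.

1. Show a wide-field reversing checkerboard, 6 seconds on and 24 seconds off. Visual neural latencies differ by under 0.1 seconds, so the trigger is effectively simultaneous. Map lags against the activated region's mean time course.
2. Filter the resting data to 0.01–0.1 Hz and upsample to about 0.2 seconds. Each voxel's lag is the τ within ±6 seconds that maximizes corr[voxel(t+τ), reference(t)], with the gray matter mean as reference.
3. Retain voxels peaking above about 0.3, and check that cutoff against an autocorrelation-adjusted null for your scan length. Chance peaks can draw false paths.
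4. Extract local networks with spatial and then temporal independent component analysis, and map lags against each network's own time course. Small networks may span too little lag to help.
5. Center all maps, correlate each with the global map over shared voxels, and test the Fisher-transformed correlations across volunteers. Aligning network offsets to the global map can inflate a composite's agreement.

A match means the pattern can arise without travel. If you later study neural propagation, correct for regional timing using the global lag map as an approximation. Global signal regression, even with voxelwise shifts, leaves the similar delays within network signals.

Direct evidence is thin and other labs' results are mixed, so let your own comparison decide. Lag alone cannot separate arrival from response, and transport does add delay in veins. If the maps agree, report lags as "most likely reflecting regional differences in hemodynamic response timing."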